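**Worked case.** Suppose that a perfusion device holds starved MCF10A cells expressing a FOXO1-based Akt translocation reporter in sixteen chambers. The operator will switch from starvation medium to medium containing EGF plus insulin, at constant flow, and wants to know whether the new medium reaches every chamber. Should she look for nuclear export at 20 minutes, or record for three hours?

An indirect signal read soon after a broad stimulus can have several causes, which matters whenever it is credited to just one. Under these conditions, the reporter becomes Akt-specific only after about an hour. Akt-inhibited cells show a transient before falling quiet, probably owing to other kinases, so measuring Akt calls for a later window checked with inhibitors.

The operator, though, is asking only about delivery. Whichever kinase moves the reporter, it does so because the growth factors have arrived. Export independent of Akt is therefore equally good evidence, and three hours would add nothing that she needs.

She should take the 20-minute option: image each chamber, switch the medium, image again, and pass those in which the cytoplasmic-to-nuclear ratio has clearly risen.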